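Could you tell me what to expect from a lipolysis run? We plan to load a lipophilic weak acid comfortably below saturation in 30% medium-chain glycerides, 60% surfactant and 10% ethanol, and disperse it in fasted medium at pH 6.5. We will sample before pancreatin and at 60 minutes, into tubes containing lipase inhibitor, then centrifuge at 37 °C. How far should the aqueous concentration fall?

Most people would worry about digestion continuing in the centrifuge, but your inhibitor takes care of that.

Your hour without samples does bring to mind manganese tracing in the brain, where a region can light up and fade before the next day's scan. To mislead you in that way, a large change has to arise and then subside. It can happen in fills containing about 60% medium-chain glycerides, where early digestion sends drug into a dense oil and precipitate, and part of it returns by the endpoint.

Your mixture, though, is 60% surfactant and only 30% lipid. At that composition and loading the dense oil is unlikely to form, and digestion should lower the aqueous concentration only slightly. Expect a high first value and a modestly lower second one. Keep your two sampling times, spin the tubes identically, and correct for dilution by enzyme and titrant.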